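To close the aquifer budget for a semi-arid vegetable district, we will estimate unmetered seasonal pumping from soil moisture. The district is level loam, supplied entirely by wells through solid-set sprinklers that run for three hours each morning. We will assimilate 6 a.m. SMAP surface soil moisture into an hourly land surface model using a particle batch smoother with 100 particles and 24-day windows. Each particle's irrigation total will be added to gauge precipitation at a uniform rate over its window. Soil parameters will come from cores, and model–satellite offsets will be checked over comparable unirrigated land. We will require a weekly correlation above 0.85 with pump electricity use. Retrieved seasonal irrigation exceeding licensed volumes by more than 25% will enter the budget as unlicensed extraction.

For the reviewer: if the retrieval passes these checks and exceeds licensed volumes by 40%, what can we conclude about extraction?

The sprinklers deliver each day's water in three hours, whereas the particles spread it over twenty-four, at one eighth of the real intensity. That would matter little if SMAP measured total stored water, but it senses roughly the top five centimetres at one moment, and the wetness of that layer depends strongly on the time since watering.

If the sprinklers run during or shortly before the 6 a.m. overpass, the satellite sees the surface near its daily peak. A particle receiving the correct volume as a steady drizzle will probably look too dry, so the smoother will favour particles with too much water, although results on this bias differ between research groups. If watering starts after the overpass, the satellite sees the daily minimum and the bias could reverse. The proposal does not give the clock times. Because both schedules are fixed, the error will recur throughout the season and will not average away.

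Neither check would reveal this. Unirrigated land has no sprinkler pulse, so it can show good agreement while the irrigated retrieval is biased. Correlation with electricity tests whether high and low weeks line up, and is unchanged if every estimate is multiplied by 1.4. A fully compliant district could therefore pass both checks and still show the stated excess.

Several other concerns are less pressing. Supply entirely from wells excludes canal water, level ground limits runoff, and the cores and gauges constrain soil properties and rainfall. None of these, however, tests the conversion from dawn wetness to daily volume. I am confident that this conversion is vulnerable, although I cannot tell whether the error would explain part or all of the 40%. An upward bias of only 12% would be enough to turn a true excess of 25% into that figure.

I would conclude that the retrieval tracks relative changes in pumping, but that unlicensed extraction has not been established and should not enter the budget on this evidence. The authors should rerun the smoother with irrigation applied during the actual sprinkler hours. Before applying their threshold, they should also check its absolute scale by converting the electricity records to volumes, using measured water delivery per kilowatt-hour at a representative sample of wells.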